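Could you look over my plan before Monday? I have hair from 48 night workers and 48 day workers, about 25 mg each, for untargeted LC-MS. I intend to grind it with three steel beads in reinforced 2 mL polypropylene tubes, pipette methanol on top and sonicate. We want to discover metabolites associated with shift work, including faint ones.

Make one important change: move the powder into fresh tubes while it is still dry. Steel scratches even reinforced polypropylene, and methanol draws contaminants from the damaged wall. These can suppress your faint metabolites, which no blank filter will bring back. Powder left behind is easily accounted for by weighing.

Start with solvent-cleaned, dry tubes and beads. Vacuum-dry the washed hair to constant mass and grind it for about 30 seconds. Tip the powder, without beads, into a tared tube and record its mass. Do not scrape or rinse out the remainder.

Add 1 mL of methanol, sonicate in an ice bath for an hour and centrifuge. Vacuum-evaporate a fixed volume of supernatant at room temperature, then redissolve it in 100 µL of 1:1 acetonitrile and water.

Take blanks through everything, and drop features below three times their blank intensity. Divide the remaining intensities by transferred mass.

Evidence for the size of the benefit is limited, so compare feature counts and total signal in your own milled blanks, with and without a mock transfer.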